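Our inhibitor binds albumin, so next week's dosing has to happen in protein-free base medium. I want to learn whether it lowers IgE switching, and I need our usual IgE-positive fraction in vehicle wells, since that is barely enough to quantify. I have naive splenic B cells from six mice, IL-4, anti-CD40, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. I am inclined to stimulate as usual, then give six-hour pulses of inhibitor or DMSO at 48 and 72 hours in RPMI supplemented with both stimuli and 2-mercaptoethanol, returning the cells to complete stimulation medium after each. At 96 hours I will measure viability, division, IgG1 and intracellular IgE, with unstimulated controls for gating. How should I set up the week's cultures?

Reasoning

Switching to IgE is tied to cell division and generally takes more rounds than switching to IgG1. At 96 hours, our positive cells will therefore come mostly from the fastest-dividing part of the culture. The usual fraction was obtained with uninterrupted 15% serum, and we are proposing to remove it twice during peak proliferation.

Loss of stimulation seems unlikely to matter much, because IL-4 and anti-CD40 remain present. Some IL-4 may stick to plastic without carrier protein, but complete medium returns after six hours. Keeping 2-mercaptoethanol preserves cystine uptake. IgE captured on CD23 could create false positives, though the usual surface blocking or stripping for intracellular staining handles that.

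Serum withdrawal is harder to dismiss. RPMI provides glucose and amino acids, but lacks the lipids, transferrin and protective albumin that rapidly growing B cells use. The pulses occupy twelve of the final 48 hours, with washes on top. At roughly eight to twelve hours per cycle, we could lose about one division, or more if recovery is slow or blasts die. Even a modest delay could sharply thin the highly divided population, and we have no margin. DMSO wells would keep the comparison fair, but both arms could fall below quantification while viability still looks acceptable. Plating more cells would not restore the fraction, whereas extra time in complete medium might.

We should therefore run a vehicle-only rehearsal now, with cells from one mouse, before committing the rest. It should compare the exact two-pulse schedule with uninterrupted culture, reading your full panel at 96 and 120 hours. Next week we use the earlier harvest at which pulsed wells reach our usual IgE fraction, for inhibitor and vehicle alike, and shorten the pulses before dosing if neither does. A shortfall at 96 hours seems more likely than not, although its size is uncertain, and five days of checking could save us from an unreadable experiment on all six mice.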